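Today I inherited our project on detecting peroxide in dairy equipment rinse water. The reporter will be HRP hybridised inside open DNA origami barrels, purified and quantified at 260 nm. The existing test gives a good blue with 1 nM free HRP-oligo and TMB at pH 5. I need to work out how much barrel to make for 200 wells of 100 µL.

Swapping mole for mole gives 20 pmol, but that treats every barrel as one freely working enzyme. My absorbance reading includes vacant barrels, and the cavity might alter catalysis.

Open tubes at pH 5 can deliver about a fifth of the free rate with oPD and less with TMB, even with four capture strands. Yet well-filled closed cages can raise turnover nearly tenfold with ABTS at pH 7.5. The evidence is mixed and the reason untested, so I need my own number.

I will run barrels at 0.1, 0.3, 1, 5, 10, 20 and 40 nM in our buffered rinse water with TMB and fixed peroxide. The reference will be 1 nM conjugate plus barrels unable to capture it, with matching salts and solvent. Barrels lacking capture strands will also go through loading and purification to expose enzyme carryover.

Blank-corrected initial slopes from independent loadings give r, the rate per mole of barrel divided by the rate per mole of conjugate. I then need 20/r pmol, plus pilots and repeats, all divided by purification recovery. Before scaling up, I will confirm the blue at our reading time.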